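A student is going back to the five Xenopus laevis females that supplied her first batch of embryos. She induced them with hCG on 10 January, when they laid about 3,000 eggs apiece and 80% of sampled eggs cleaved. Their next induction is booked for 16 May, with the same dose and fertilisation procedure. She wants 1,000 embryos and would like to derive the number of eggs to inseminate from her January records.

The standard estimate divides the embryo target by the previous cleavage proportion. Its weakness is that it assumes the eggs will be equally fertilisable next time.

To see this, suppose each of n inseminated eggs cleaves with probability q. The expected embryo count is n × q, so a target E requires n = E / q. Write q = f × p, where p is the earlier proportion and f is any change in fertilisability. Then n = E / (f × p).

When females are re-induced after seven days, clutch size holds up, but f probably falls below one. A cautious value, on limited evidence, is 0.65.

These females, however, will have gone from January to May between ovulations, longer than the usual three-month rest. They count as rested, so f = 1 and the standard estimate is right:

n = 1,000 / 0.80 = 1,250 eggs.

Five clutches should cover that easily. Because q varies among females, she should use several separate clutches, score cleavage early and top up if necessary, as in any session.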